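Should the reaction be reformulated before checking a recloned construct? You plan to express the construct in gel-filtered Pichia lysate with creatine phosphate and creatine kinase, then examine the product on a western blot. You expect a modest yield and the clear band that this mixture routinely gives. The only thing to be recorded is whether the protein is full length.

No change is needed. The choice of energy source matters when you are short of protein or developing a lysate for yield. In crude Pichia lysate making green fluorescent protein, fructose-1,6-bisphosphate gives about double what creatine phosphate does, an advantage you would miss by working only in filtered lysate, where creatine phosphate wins.

Here the answer lies in the position of a band that is already easy to see, and twice the protein would run at the same position. Keep the filtered lysate and creatine phosphate system, and read the product's size against the ladder.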